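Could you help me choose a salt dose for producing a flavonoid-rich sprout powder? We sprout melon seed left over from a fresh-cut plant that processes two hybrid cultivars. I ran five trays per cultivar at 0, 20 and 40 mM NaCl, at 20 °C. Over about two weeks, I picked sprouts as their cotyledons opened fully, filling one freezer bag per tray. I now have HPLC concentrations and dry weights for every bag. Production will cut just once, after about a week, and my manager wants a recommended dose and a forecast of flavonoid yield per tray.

You need another run before making that forecast. Production will collect only fast sprouts, while your bags also contain slow ones. Melon sprouts that reach the same stage a week apart can differ in phenolics more than these doses make them differ, and a dose that enriches one group may barely affect the other. Your bags could therefore point to the wrong dose.

1. Germinate about 200 seeds per lot to set two harvest windows. Sow enough for the smaller cohort to give about 0.1 g of dry tissue per tray, keeping cultivars apart.
2. Around day 6, pick only sprouts with fully expanded cotyledons. Pick the late cohort by the same rule around day 14, counting and excluding overgrown sprouts. Salted trays may need one or two more days.
3. Count, weigh, freeze, freeze-dry and extract each tray's cohorts separately. Take the same organs and record shoot and root lengths, since late sprouts may be much shorter.
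4. Model each compound and class with dose, cohort, cultivar and their interactions. Make tray a random effect, because its two samples are related. Compare doses within cohorts, and report cohort shares.
5. Forecast yield as early concentration multiplied by early dry mass per tray, and choose the dose on that basis, provided the powder is rich enough. Salt could raise concentration yet leave fewer sprouts ready to cut. Confirm the forecast on the actual production schedule.
6. To interpret your old results, calculate C = (1 − w)E + wL, where E and L are early and late concentrations and w is the late share of dry mass. Substituting the control's w shows how much of the effect came from a changed mixture.

Evidence for this pattern is limited, and its direction can vary with cultivar, so base each cultivar's forecast on its own measurements.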